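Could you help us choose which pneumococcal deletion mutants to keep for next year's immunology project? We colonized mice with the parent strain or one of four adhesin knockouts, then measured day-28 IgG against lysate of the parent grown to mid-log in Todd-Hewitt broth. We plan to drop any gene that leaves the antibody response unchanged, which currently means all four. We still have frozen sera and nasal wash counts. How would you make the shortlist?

Hold off on dropping anything, because your shortlist depends on an assay that can miss these effects. Colonization raises antibodies against biofilm-grown bacteria, and mid-log lysate underrepresents some of their targets. I would proceed as follows.

1. Confirm with crystal violet that the parent builds a good biofilm. If it doesn't, include a strain that does.
2. Dilute it 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a polystyrene dish. Leave it for 24 hours at 37°C in 5% CO₂, wash twice with PBS, and collect the attached layer.
3. Lyse this and a fresh mid-log harvest the same way, then coat each overnight at 2 µg/mL and 4°C. Use these same wild-type coatings for every group.
4. Run your frozen sera and naive controls on both, titrating around 1:1,000.

Prioritize knockouts that differ convincingly from the parent on either coating, then consult your nasal counts, since lighter carriage could explain lower IgG. Don't rank them by their own biofilm defects, which do not reliably predict antibody responses. This approach rests on little published work, so let your paired measurements decide.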